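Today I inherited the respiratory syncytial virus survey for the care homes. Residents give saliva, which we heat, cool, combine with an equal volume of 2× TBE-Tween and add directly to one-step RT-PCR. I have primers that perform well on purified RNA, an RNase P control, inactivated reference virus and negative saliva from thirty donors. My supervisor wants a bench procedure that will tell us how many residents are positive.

My instinct is to vortex anything this lumpy right before sampling. With no extraction, though, that puts particulates into the reaction, where they may inhibit amplification and make me undercount infections.

I'll therefore mix for the last time at buffer addition and give the tubes at least five undisturbed minutes upright. Then I'll move 5 µL from the top layer into 15 µL of master mix. A bumped tube gets another five minutes.

This practice comes from SARS-CoV-2 work, and even there labs report mixed results. I'll spike each donor's saliva separately before heating, at around a million genome copies per mL, and compare vortexed and settled replicates for detection and threshold cycle delay. That will also show whether my primers work in saliva.

I should still expect misses, because some settled samples lose viral signal while RNase P comes up normally. For a symptomatic resident who tests negative, I'll arrange extraction or a swab, and my report will say that the count may be low.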